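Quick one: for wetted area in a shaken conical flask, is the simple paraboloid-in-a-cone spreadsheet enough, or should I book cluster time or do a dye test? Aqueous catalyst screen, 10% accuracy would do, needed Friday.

The spreadsheet should be enough, so I wouldn't book cluster time. For a water-like liquid in an unbaffled flask on an orbital shaker, the paraboloid model captures the bulk liquid shape well, and 10% is a reasonable expectation at ordinary fills of about 10 to 20% and speeds around 200 rpm or above.

The main thing to settle is which area you need. The spreadsheet normally gives the glass under the bulk liquid at one instant. The rotating liquid also sweeps a band of wall and leaves a thin film, so the area wetted over a full revolution can be considerably larger. If you care about wall adsorption or catalyst deposits, use the base plus the whole wall up to the crest height. For gas uptake, you want the free surface plus the film.

Before using the number:

- Enter internal flask dimensions, and check whether the formula wants orbit radius or diameter, since shakers usually quote diameter.
- Confirm that the calculated liquid volume matches your fill, and that zero speed gives a flat surface at the right depth.
- Include the rounded bottom corner if you can, as it matters most at small fills.
- Vary the fill, speed and dimensions by their uncertainties to see whether the area stays within your 10%.

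I'd also spend half an hour on a dye check. Put food colouring in your actual reaction medium, tape a scale to the flask and film it in slow motion at the working speed. Compare the crest height with the prediction, remembering that a scale along the wall reads slant distance. Agreement within about 5 to 10% is good enough to proceed.

If the flask is baffled, or the liquid foams or sloshes irregularly, the paraboloid no longer applies. In that case, mark the wetted boundary from the video at eight or so angles and sum the wall strips, which you can still finish well before Friday.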